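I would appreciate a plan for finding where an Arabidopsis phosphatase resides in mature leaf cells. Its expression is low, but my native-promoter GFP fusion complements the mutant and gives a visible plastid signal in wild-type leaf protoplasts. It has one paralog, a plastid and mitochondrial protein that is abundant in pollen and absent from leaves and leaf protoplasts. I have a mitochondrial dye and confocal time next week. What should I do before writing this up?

The usual first move is to repeat the native-promoter imaging in wild type with proper markers, and that is right here. Wild type can mislead when an abundant, redundant paralog is present in the same cells, leaving a scarce protein undetectable in one compartment. That would call for a parallel experiment in the paralog's knockout. Your paralog is already absent from the cells you are studying, so a knockout would remove nothing from them.

Transfect several independent preparations of wild-type leaf protoplasts and image them roughly 24 hours later. Use chlorophyll to identify plastids and your dye to identify mitochondria. Keep some stained, untransfected cells to set the background, since autofluorescence can pass for weak GFP. Take one exposure suited to plastids and another suited to fainter structures. Assess overlap in individual optical sections, because a projection can merge objects at different depths, and note what fraction of cells shows the pattern in each preparation.

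If the pattern holds, report plastid localization under the native promoter in wild-type leaf protoplasts.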